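A hasty reader, seeing that *Staphylococcus aureus* from a Chinese pig types as "human", might conclude that a person infected the animal. But the standard DNA test for this bacterial group recognises only the livestock lineage common in Europe and North America. A separate animal lineage gets the human label by default.

In tracing *Listeria* through a food factory, discarding isolates that lack a lineage's marker gene can throw away true matches. Nearly identical members of one clone can lack that gene, probably because mobile DNA deletes it.

Both tests define a group by a feature that only some members carry.

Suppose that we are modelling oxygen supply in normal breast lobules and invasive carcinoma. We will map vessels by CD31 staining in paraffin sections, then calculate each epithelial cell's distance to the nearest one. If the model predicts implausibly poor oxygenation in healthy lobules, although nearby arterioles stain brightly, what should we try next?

The map admits vessels on one credential, and any subgroup without it will be recorded as empty space.

| Part | Staphylococcus | Listeria | Breast |
|---|---|---|---|
| Target | Livestock lineages | One clone | All vessels |
| Detector | Three DNA variants | Marker gene | CD31 |
| Overlooked form | Regional lineage | Members without the gene | Lobular capillaries |

Missing capillaries would lengthen the distances and make healthy tissue look starved. Bright arterioles show only that the stain works on arterioles.

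Most normal lobular capillaries can stain for CD36 without detectable CD31 or von Willebrand factor, whereas carcinoma vessels are mostly CD31-positive and CD36-negative. Laboratories' results are mixed, so check your sections before altering the model. Stain CD36 and CD31 in separate channels, and exclude adipocytes, which also carry CD36, by shape. Confirm that CD36-only structures have single-file red cells, a laminin sheath and connections to CD31-positive vessels. Then recalculate the distances using validated vessels with either marker.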